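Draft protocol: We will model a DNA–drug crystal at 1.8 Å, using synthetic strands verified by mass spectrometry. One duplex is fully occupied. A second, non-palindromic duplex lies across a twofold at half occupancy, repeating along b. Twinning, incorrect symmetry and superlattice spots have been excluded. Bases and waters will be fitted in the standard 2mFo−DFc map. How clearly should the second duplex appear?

Comments: Mixed bases would normally suggest impure DNA, but the strands are verified. The difficulty is a site that can be filled in either of two ways. A measurement summed over many such sites displays both at once, whatever the cutoff.

Expect two half-strength duplexes laid over each other, with blended bases that could lead you to the wrong register and misplaced waters. A temporary ordered supercell may resolve this. It is untested at half occupancy and for DNA at this resolution, so include a check.

1. Double b and alternate the orientations at full occupancy. Proceed only if the packing is clash-free and the symmetry operators reproduce it.
2. Reindex as (h, 2k, l). Retain existing free-R flags and extend them to unmeasured reflections, so that REFMAC5 calculates the absent terms needed for separation.
3. Introduce one wrong base as a test. It should still look wrong; otherwise, distrust the map.
4. Restore it and rebuild, regenerating the ordered duplex's translated copy every round.
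5. Collapse to the measured cell, reset the second duplex to 0.5, refine against the original data, and check R-free and difference peaks before depositing.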